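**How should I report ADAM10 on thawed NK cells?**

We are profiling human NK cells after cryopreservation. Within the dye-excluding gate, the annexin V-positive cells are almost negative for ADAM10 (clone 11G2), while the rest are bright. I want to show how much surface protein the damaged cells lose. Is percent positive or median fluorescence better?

**Best answer:** Your dim cells expose phosphatidylserine, and your clone is 11G2. It can barely stain apoptotic T cells despite rising ADAM10 activity, probably because that lipid tucks its epitope against the membrane. NK cells need checking, so neither statistic establishes loss.

Sort both intact populations, surface-biotinylate equal numbers on ice, quench, lyse, capture with streptavidin and immunoblot denatured, mature ADAM10, including no-biotin and cytosolic-protein controls. A comparable drop supports real loss, whereas a much smaller drop supports masking. Meanwhile, report “11G2 epitope accessibility” and call abundance undetermined.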